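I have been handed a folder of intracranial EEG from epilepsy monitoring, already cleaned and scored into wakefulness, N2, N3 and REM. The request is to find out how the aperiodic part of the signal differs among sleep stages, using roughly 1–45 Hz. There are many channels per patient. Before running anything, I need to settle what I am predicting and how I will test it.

My first instinct is to predict the largest exponent in N3, from broadband slopes, or in REM, from 30–45 Hz slopes. But these spectra bend, and a line's tilt partly records the bend's position. With a knee in the model, I should expect neither ordering. The exponent should be about equal in N2, N3 and REM, though higher awake. What should move is knee frequency, highest awake and lowest in N3, so that is my primary outcome.

First, I will check power for that outcome. Assuming normality and equal variances, Cliff's δ converts to d = √2·Φ⁻¹((δ+1)/2). I can think of d as around 2 for the N3 knee contrasts, a doubtful 1 for REM against N2, and near zero for the exponent. Those sizes apply to regions, so I will discount them for patient-level tests. The evidence is exploratory, so I will also fix an equivalence margin now and test the exponent against it.

Second, I will make Welch spectra from 15-second windows and look for the bend on log-log axes. I will fit log10 P(f) = b − log10(k + f^χ), once with k free and once with k at zero, permitting at most eight peaks, each 1–12 Hz wide.

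Third, I will compute BIC = N·ln(MSE) + p·ln(N) stage by stage. N is the number of frequency bins, and p counts three for every peak, plus two for the line or three for the knee model. I expect the knee model to come out a few points lower. R² will not settle this, since spurious peaks can hide a wrong background.

Fourth, I will report k^(1/χ) with both exponents and flag knees outside my range. If the line steepens while the knee drops and χ holds, I will call it a knee shift, without inferring altered excitation-inhibition balance.

Finally, I will fit a line from 1 Hz up to each knee. The model assumes a plateau down there, but that stretch might vary with stage too.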